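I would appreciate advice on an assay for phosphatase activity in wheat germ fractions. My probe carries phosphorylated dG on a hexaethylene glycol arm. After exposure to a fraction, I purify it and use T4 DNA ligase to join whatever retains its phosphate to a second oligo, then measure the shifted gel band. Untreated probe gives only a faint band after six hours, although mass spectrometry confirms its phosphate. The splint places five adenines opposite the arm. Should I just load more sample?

Band strength in this assay reflects how easily the tethered nucleotide reaches the junction, as well as how much phosphate remains. Your arm typically spans about 19 Å, and five stacked adenines need roughly 27 Å. Loading more will leave most of the probe uncaptured.

Replace those adenines with two thymidines. Two bases match the arm, and thymidines forgive extra length, probably by looping out. That mechanism is inferred, so compare both splints on untreated probe first. Once most of it ligates, you can use loss of the band to follow phosphatase activity.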